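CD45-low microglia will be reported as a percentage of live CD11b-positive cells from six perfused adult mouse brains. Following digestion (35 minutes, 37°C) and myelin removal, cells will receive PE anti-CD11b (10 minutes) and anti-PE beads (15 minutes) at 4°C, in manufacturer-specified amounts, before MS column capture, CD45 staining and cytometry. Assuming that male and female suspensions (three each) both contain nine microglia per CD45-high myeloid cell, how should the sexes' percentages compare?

Both sexes should read about 90% CD45-low microglia among live CD11b-positive cells, with no difference beyond animal and processing variation. Nine microglia for every CD45-high myeloid cell gives nine in ten, regardless of the total yield from each brain.

The column could shift that figure if one population carried too little CD11b to be retained. However, adult microglia and the main CD45-high myeloid populations all express ample CD11b, and PE antibody followed by anti-PE beads at the specified amounts should put both well above the capture threshold. The percentage is also insensitive to modest losses. If microglia were recovered only 80% as efficiently as the other cells, the ratio would be 7.2 to one, or about 88%. Because both sexes receive the same processing, that small shift would apply to both, and creating a difference would require substantial capture failure in one sex alone.

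Each mouse will be plotted as one replicate. Overlapping values near 90% will be read as similar myeloid composition in males and females, to the precision that three animals per group allow.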